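Conditions chosen for one task may perform a second, leaving a product nobody intended. A chemist reducing a nitro group on a morphine-like phenol, with hydrogen and palladium in hydrochloric acid, can find chlorine attached to some of the product. How it gets there is unknown.

An enzymologist adding spare iron to an oxygenase can obtain an isomer of the true peroxide product, probably because unbound iron splits its oxygen–oxygen bond. In each case, a supposedly helpful accessory changes the molecule.

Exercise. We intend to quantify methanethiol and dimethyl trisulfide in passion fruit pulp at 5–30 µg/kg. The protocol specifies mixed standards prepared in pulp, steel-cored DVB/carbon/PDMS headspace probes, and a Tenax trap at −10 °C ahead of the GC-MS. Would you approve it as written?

Solution. An easily altered compound again meets a component presumed passive, which invites side products. The probe's core is the accessory, like the acid or iron. It may oxidise methanethiol, though this is unconfirmed, making the pulp seem poor in thiol and its trisulfide peak too large. Mixed standards would hide the conversion.

Withhold approval until the sampler is tested, because even carbon-coated steel probes can return no methanethiol peak. This is not seen consistently across laboratories, so spike pulp with just the thiol at 10 µg/kg. If it is lost or polysulfides increase, substitute a thin extraction film and one glass-jacketed PDMS stir bar. Give them 150 minutes in one static headspace at 40 °C, desorb them jointly, and retest.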